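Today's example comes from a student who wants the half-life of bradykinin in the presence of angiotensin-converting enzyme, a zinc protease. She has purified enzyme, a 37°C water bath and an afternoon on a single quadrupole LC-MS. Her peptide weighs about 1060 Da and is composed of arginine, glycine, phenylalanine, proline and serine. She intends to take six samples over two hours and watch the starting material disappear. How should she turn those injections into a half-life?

She should follow the unmodified peptide and fit its decline, just as she intends.

Before agreeing, I looked at the amino acids. When a peptide contains methionine or another easily oxidized residue, a large share can gain oxygen during the incubation. Those molecules move to a new mass without being cut, so you have to record their ions and count them as uncleaved. But bradykinin has no methionine, and no cysteine or tryptophan either. Under these mild conditions, its ordinary ions represent the uncleaved peptide, and there is nothing to add.

So here is her afternoon. First, she mixes the peptide with buffer and a stable internal standard, such as N,N-dimethylbenzamide, to allow for differences between injections. She draws time zero before the enzyme goes in, and keeps the added enzyme volume small. Every aliquot, including that first one, goes into an equal volume of 0.5 M EDTA, which stops the enzyme by binding its zinc.

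Next, she runs full scans of the earliest and latest samples, say from m/z 300 to 1200, to choose her ions and see the fragments. Doubly protonated bradykinin appears near 531. She centers selected ion monitoring on the observed signal and uses the same charge state throughout.

Then she integrates the peak and divides its area by that of the standard. Call that ratio R. The percentage remaining is 100 × R(t)/R(0). If it falls, she plots the natural logarithm of R(t)/R(0) against time. A straight line has slope −k, and the half-life at her enzyme concentration is 0.693/k.

Finally, she checks that fragments grow as the parent shrinks. Loss without fragments would send her looking for peptide stuck to the tube. A flat line would call for testing the enzyme on another known substrate. If the parent falls and the products rise, she reports her half-life.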